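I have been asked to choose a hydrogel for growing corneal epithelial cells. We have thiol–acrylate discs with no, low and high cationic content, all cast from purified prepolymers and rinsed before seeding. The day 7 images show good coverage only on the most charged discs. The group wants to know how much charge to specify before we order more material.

Before I specify anything, I need to know whether the neutral discs fail because of their network or because of what remains inside it. Purified prepolymers can still leave unbound polymer or solvent in a cured gel. Such residues probably hinder attachment, and strong charge can compensate, making itself look essential.

I will split every formulation into rinsed discs and discs dialyzed for several days against excess water, changed daily. The dialyzed discs get an hour in 70% ethanol, as does an extra undialyzed set, since ethanol may extract residues too. After three sterile PBS washes and an hour in medium at 37°C, I will seed everything together beside plastic controls.

At days 3 and 7, I will divide cationic by neutral live density for each treatment and test the charge-by-purification interaction by two-way ANOVA on biological replicates. If neutral gels improve and the ratio approaches one, charge is unnecessary. The evidence for this effect comes from one other cell line, so our cells may still need adhesive motifs.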